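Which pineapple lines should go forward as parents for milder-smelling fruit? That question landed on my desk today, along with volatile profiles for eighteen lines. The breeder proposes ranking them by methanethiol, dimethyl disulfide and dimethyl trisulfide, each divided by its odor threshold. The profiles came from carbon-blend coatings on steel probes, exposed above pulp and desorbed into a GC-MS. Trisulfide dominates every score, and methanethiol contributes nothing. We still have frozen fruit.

A ranking built on these numbers could promote a thiol-rich parent. Even with carbon in the coating, steel-cored probes can be blind to methanethiol at hundreds of µg/kg. They may also inflate trisulfide, so two terms in the score are doubtful.

I need fresh concentrations first. I will weigh 3 g of pulp into a 20 mL vial, add internal standard, and seal it with two conditioned samplers suspended above: a thin SPME film for its large surface and one glass-jacketed PDMS stir bar for added capacity. Static extraction takes 150 minutes at 40 °C, after which they share a desorption tube.

Labs do not all find the same advantage, so pineapple needs its own verification. A methanethiol-only spike around 10 µg/kg should give a clear peak without raising the other two compounds.

From matrix calibration I will estimate the quantitation limit as 10σ/S, where σ is the standard deviation of the lowest standard's response and S is the slope, confirming anything under 5 µg/kg with spikes. Only then will I rank the lines, treating nondetects as upper bounds.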